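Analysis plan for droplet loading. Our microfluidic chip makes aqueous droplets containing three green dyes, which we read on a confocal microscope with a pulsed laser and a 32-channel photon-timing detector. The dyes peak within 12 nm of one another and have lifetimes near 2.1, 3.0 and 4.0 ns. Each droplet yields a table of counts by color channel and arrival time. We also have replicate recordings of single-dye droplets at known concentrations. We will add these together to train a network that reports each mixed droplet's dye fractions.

Most people would first divide each table by its largest count. That preserves spectral shape, which is an easy cue for a network because it raises or lowers entire decays. With dyes this close in color, however, slight differences between real droplets and summed references can look like large changes in composition. Fractions may be off by ten percentage points or more while synthetic validation looks excellent. We will therefore bring every channel's decay to the same height and discard dim channels, making steps 4 and 5 the essential ones.

1. Confirm that the references used the mixed droplets' buffer, since solvent affects brightness and lifetime.
2. Subtract background and keep 10 ns from each decay's peak. At matched exposure, divide each reference by its concentration to get P_k, retaining relative brightness.
3. Build M = Σ f_k P_k over all compositions, with fractions f_k summing to 1 and replicates varied. Sum before scaling channels, or the labels will no longer be concentration fractions.
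4. Remove the dim channels where fitted lifetimes scatter widely between replicates, because scaling would magnify their noise. Use this one mask throughout.
5. For each table, fit a smooth polynomial A(λ) through the retained channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). All decays should begin near 1.
6. Flatten X and train the network. Give measured droplets the same background subtraction, cropping, masking and scaling.

This recipe rests on limited evidence from one instrument, so we will test both scalings on droplets of known composition, watching for a dye that disappears from the predictions. We will also overlay real and synthetic spectra and per-channel lifetimes to see which agree, and cross-check with brightness-corrected lifetime phasors. If a later dye set has clearly different spectra or similar lifetimes, we will retain its spectral information.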